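Dear student,

Sorting by surface markers is supposed to deliver one cell type. Yet the recipe that gives glial progenitors from spinal cord gives mostly neurons from embryonic rat dorsal forebrain, where neurons wear the same markers. Tightening the sort only collects them more faithfully.

Likewise, removing white cells from patients' blood by their CD45 protein throws out some tumour cells, which probably borrow it from white-cell vesicles. Both rules get applied to populations that they were never shown to distinguish. That brings me to your project.

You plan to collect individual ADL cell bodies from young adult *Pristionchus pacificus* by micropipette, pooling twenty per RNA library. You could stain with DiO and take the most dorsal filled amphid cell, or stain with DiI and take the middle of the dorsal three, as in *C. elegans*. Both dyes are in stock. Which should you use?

The DiI rule is your spinal cord recipe, carried into an animal where different cells may satisfy it. As it happens, the trio here is most likely ADF, ASK, ADL, rather than ASK, ADL, ASI. Your libraries would probably be clean ASK under the name of ADL, and unlike a mixed sort, they would hold nothing that further purification could rescue.

Choose DiO, which in this species fills only ADL and the more ventral ASJ among the amphid neurons. Before collecting, double-stain a few animals. The dorsal DiO cell should be last in the DiI row, two places behind the cell with twin cilia on a bulbous base. Confirm that its axon bypasses the amphid commissure, and then start picking.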